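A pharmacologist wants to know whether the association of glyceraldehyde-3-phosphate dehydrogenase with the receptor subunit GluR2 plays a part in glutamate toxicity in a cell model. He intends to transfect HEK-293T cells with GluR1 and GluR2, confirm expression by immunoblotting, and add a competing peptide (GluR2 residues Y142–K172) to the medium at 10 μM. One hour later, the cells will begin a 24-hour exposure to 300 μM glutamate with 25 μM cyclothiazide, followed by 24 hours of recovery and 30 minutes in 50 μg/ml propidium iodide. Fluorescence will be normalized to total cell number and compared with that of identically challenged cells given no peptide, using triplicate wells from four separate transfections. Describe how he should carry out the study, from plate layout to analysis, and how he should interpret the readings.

I picture a transfected cell as the peptide arrives. Y142–K172 belongs to GluR2's extracellular amino-terminal domain, so the peptide can compete without entering the cell. Glutamate then opens the receptors, and cyclothiazide limits desensitization, sustaining the ionic load.

Could the peptide independently change survival or staining? At 10 μM, a large effect seems unlikely, especially after recovery in peptide-free medium, and peptide-only wells would reveal one. I also wonder about a cell that dies early and detaches. It could be discarded at the medium change, but its nucleus should remain stainable, so collecting floaters and returning them to their wells limits that loss.

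I would have him distribute each transfection across coated plates, confirming both subunits by immunoblot in spare wells. Randomized interior triplicates would receive no peptide, peptide or scrambled peptide, each with challenge or matched vehicle. Mock-transfected cells, cell-free blanks and detergent-killed wells complete the layout. After the planned exposure and recovery, he should add propidium iodide without washing, read it, subtract blanks and normalize to total nuclei counted with Hoechst. He should average triplicates, calculate the challenge-induced increase for each treatment, and compare those increases paired across the four transfections.

I expect the comparison to be interpretable. A smaller increase with peptide, but not scrambled peptide, supports a contribution from the GAPDH–GluR2 association, particularly if co-immunoprecipitation confirms disruption. An unchanged increase argues against a major role, provided the challenge caused receptor-dependent death and the peptide disrupted binding.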